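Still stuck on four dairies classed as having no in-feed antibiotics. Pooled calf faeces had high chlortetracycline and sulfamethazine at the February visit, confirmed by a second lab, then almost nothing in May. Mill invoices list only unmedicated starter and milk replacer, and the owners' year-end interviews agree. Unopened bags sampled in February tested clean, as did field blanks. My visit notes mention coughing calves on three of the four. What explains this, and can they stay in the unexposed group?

My best bet is a short winter course of chlortetracycline and sulfamethazine premix or crumbles, supplied directly by the vet and top-dressed for coughing. These would bypass mill invoices and unopened bags, and owners may forget them or not consider them medicated feed. Invoices and interviews can therefore agree and both be wrong.

- Get prescriptions, feed directives and sales records from every practice serving these farms, including handwritten and older, still valid prescriptions. Check farm store receipts too. These may instead reveal boluses or medication in milk or water.
- Show owners product photos and ask what February's calves received, and how, including on the fourth farm.
- If nothing emerges, test any retained trough samples and ask about leftover or shared cattle feed.

Move all four to "exposed, route unconfirmed" for now. They can return to the unexposed group only if you confirm a route your definition allows. Run the analysis with and without them, and treat your exposed count as a minimum until you've checked your other unexposed farms the same way.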